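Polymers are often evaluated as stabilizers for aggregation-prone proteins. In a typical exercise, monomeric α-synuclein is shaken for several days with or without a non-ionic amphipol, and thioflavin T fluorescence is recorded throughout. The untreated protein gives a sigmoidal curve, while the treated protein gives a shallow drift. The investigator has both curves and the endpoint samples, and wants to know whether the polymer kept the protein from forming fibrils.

The samples must be imaged before that question can be answered. Fluorescence depends on dye access as well as fibril mass, so a shallow drift can conceal extensive growth, however well it replicates. This can happen with Aβ42 and amphipol, possibly because polymer coats the fibrils. The evidence is qualitative and limited to that pairing, so test α-synuclein directly.

1. Note the order of assembly. When polymer is added to monomer, regard even a slight rise as possible fibril formation. By contrast, Aβ42 oligomers formed in detergent, mixed with amphipol and then freed of detergent with adsorbent beads can remain fibril-free. Fluorescence hardly separates these outcomes.

2. Prepare grids from treated and untreated protein at the same time, after the control has formed fibrils. Start by diluting to about 15 μM, adsorbing for one minute on glow-discharged carbon, and staining with 0.75% uranyl formate. Compare fibril abundance across several electron microscope fields, and look for particles along the fibrils. This is the decisive comparison.

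3. Examine polymer alone, because empty particles and trapped oligomers can both appear as spheres about 5 nm across. If detergent is present, remember that staining dilutes it and may distort oligomers.

4. Read the images and curves together. Abundant fibrils in a dim sample mean that the dye is under-reporting. A dim sample without fibrils supports suppression, and its soluble species should be identified by size exclusion chromatography together with NMR or limited proteolysis.

5. If a number is needed, pellet the aggregates and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration). Adding polymer to finished fibrils may also reveal interference, although an unchanged signal does not exclude coating during growth.

Describe the result as reduced fluorescence until an independent method supports inhibition.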